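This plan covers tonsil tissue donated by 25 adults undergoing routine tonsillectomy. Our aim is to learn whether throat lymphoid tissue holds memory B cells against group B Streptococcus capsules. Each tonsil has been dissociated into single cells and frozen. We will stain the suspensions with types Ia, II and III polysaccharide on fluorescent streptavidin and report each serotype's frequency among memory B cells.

Suspensions will receive 10 µg/mL unlabelled anti-Siglec-9 before any probe. Otherwise, B cells that apparently bind capsular sialic acid through Siglecs could be scored as specific, and lineage exclusion, empty-streptavidin controls and double labelling would not remove them. Each serotype will have a unique fluorochrome pair. Only cells with exactly that pair will count, and multi-serotype binders will be tabulated separately. Because the block rests on little evidence and tonsil may behave differently, we will test aliquots with and without it, checking that multi-serotype binding falls while single-serotype binding holds.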